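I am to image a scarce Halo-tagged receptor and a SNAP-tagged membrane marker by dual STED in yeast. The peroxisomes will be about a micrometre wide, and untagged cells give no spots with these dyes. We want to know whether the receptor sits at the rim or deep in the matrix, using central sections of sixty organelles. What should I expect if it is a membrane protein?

Stray dye would be most people's concern, but the blank untagged cells dispose of that.

I notice that one channel will be thinly sampled. Random gaps weaken any score that needs two traces to rise and fall together. Scarce receptors probably suffer this way in STED, which is why, for a correlation, I would reserve Halo and STED for the marker and use confocal GFP for its partner.

The gaps may well appear here too. However, my question is only about location, and failing to detect one molecule cannot move another from the rim into the matrix.

I therefore expect a broken string of dots along the marker's outline. I will keep both channels in STED, pool the spots across organelles, and report their distances from the membrane.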